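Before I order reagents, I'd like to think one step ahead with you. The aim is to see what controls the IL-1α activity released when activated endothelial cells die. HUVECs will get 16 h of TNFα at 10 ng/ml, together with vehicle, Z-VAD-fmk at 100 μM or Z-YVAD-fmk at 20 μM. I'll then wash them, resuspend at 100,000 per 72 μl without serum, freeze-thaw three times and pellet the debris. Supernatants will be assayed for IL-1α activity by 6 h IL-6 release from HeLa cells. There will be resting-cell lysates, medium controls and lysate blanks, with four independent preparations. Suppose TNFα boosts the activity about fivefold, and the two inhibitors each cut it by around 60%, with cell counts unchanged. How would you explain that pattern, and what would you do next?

Freeze-thawing bypasses secretion, so you're measuring how much stored IL-1α is free to signal. Intracellular IL-1R2 masks it, and caspase-1 can cleave that receptor. Could leftover inhibitor suppress the HeLa cells instead? After washing, roughly 0.2 μl of cells goes into 72 μl, leaving submicromolar drug, so that's unlikely.

Since YVAD matches broad-spectrum VAD with counts unchanged, I'd propose that TNFα raises IL-1α and promotes its unmasking by caspase-1. Next I'd neutralize IL-1α to confirm the activity, and blot for IL-1α and IL-1R2, expecting the inhibitors to reduce receptor cleavage without lowering IL-1α. Caspase-1 knockdown or uncleavable IL-1R2 should then reproduce their effect.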